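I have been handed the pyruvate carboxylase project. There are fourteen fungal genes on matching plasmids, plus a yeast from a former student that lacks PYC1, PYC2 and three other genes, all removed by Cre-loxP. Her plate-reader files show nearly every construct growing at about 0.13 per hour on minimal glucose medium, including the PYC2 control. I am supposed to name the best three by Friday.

These rates arise from enzyme and host together, and whichever is more limiting sets the pace. Repeated Cre recombination may have left damage that holds every construct down, so matching PYC2 proves little. I need the wild-type parent growing beside the PYC2 and empty-vector strains in this medium. I'll fit exponential slopes of ln(OD) against time and divide the PYC2 rate by the parent's. If it falls far short, I'll make only the two necessary deletions with Cas9 in a healthy parent, repeat those controls, and retest all fourteen before naming any.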